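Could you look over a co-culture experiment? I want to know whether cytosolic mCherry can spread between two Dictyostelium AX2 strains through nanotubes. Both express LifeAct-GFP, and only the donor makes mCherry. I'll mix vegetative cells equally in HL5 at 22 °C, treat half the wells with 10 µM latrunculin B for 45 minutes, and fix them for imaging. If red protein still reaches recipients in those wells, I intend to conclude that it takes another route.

That conclusion would not follow, because your treated wells will have over ten times as many nanotubes. Expect roughly one cell in three to be connected. Latrunculin A probably won't help, as tubes still appear at 5 µM, though that rests on images without counts. Build the control around 50 µM cytochalasin D, which takes tubes below detection.

1. Prepare vehicle, 10 µM latrunculin B, 50 µM cytochalasin D, and combined wells, matching DMSO. Treat for your 45 minutes.
2. Skip fixation, which damages tubes. Count them live in brightfield so that scoring is independent of LifeAct.
3. Look hardest at the combined wells. Removing abundant tubes is far more convincing than removing the normal one or so per hundred cells.
4. Wash out and confirm that both strains regain shape and movement, since tolerance of this dose remains an open question.

Cytochalasin can also alter motility and engulfment, so less mCherry transfer would not alone prove a tube route. Adopt it if tubes remain with latrunculin alone, disappear wherever cytochalasin is present, and both strains recover. If tubes survive it or recovery fails, revise the dose or inhibitor.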